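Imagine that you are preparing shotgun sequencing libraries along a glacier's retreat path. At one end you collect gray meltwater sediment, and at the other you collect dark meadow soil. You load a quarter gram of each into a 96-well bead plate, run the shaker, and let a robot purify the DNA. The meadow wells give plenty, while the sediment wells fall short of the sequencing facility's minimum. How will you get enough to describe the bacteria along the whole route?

DNA yield depends on what surrounds cells when they break. Even ordinary loads of particles can remove more DNA than their attached bacteria provide. So wash the cells off, settle the grains at 500×g, and collect cells from the liquid at 10,000×g.

Should the grains go back in? That may help your meadow soil and wreck your sediment yield. Experience across labs is mixed, so spike each material with intact gram-positive and gram-negative bacteria. Lyse cells, grains and both together, in replicate with matching buffers. Wherever cells alone beat the mixture, keep them apart.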